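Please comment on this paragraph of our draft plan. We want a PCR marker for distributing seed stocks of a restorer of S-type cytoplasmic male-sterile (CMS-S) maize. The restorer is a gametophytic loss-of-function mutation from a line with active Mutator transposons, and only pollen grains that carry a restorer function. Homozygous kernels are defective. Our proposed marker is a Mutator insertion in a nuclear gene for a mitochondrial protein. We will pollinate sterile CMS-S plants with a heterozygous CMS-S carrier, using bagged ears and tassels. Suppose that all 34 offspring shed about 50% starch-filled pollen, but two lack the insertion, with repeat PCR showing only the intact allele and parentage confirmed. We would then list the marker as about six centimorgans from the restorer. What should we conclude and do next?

Let's start with what the cross selects. Only pollen carrying a restorer works, so every offspring should inherit one, and two out of 34 does give about six centimorgans if those two are crossovers. But are they?

Stray pollen is unlikely with bagging and confirmed parentage. Cytoplasmic reversion should give nearly all filled pollen, whereas these plants shed half. A second, unlinked restorer present throughout the father would leave about a third of the offspring without the marker, roughly eleven plants, so that fits poorly too. A new restorer arising in a tassel sector remains possible, since Mutator is active and the cross selects for such mutations.

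Now consider what the marker physically is. It is a transposon that can excise imprecisely or delete neighbouring DNA. If the insertion causes restoration, a clean excision would repair the gene, and that pollen would fail. A deletion or disabling footprint would preserve restoration while destroying the marker. Your PCR could miss either, because every offspring has an intact maternal allele to amplify. A paternal allele missing a primer site would be invisible, and a small footprint would look normal on a gel. Repeating the reaction changes nothing. I know germinal Mutator excision is generally rare, but adjacent deletions do occur, and one event before meiosis could supply both plants.

So the insertion could be the restorer mutation itself, and a gene for a mitochondrial protein is a plausible candidate. I cannot say that rearrangement is likelier than recombination, but I am confident that these data do not distinguish them.

I would report cosegregation in 32 of 34 plants and withhold the distance. Keep both exceptions and recover their paternal alleles by long-range amplification and sequencing, using parental polymorphisms to prove that you are reading the paternal copy. A deletion or disabling footprint would strongly support causality. If that copy is intact, cross each exception with a known carrier: about half defective kernels would indicate the same restorer locus and support recombination, while normal kernels would suggest a new restorer. Meanwhile, distribute only marker-positive stocks with confirmed restoration.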